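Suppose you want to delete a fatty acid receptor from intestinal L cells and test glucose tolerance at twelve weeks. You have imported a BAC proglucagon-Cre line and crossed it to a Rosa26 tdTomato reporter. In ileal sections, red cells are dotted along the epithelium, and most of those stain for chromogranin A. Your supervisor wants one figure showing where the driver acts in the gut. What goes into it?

The villus cores go into it, with the same standing as the epithelium. This driver also recombines in hormone-negative mesenchymal cells there, so your receptor could be deleted in two populations. Chromogranin A won't identify the second one, and neither will HuC/D for neurons or CD45 for leukocytes.

Stain for GLP-1, vimentin and α-smooth muscle actin. You need both mesenchymal markers because some cells show one and some the other. Use twelve-week animals, since the labelled stroma appears after birth, and add proximal duodenum. Search many villi for clustered red spindles, judging position, shape and hormone together in confocal stacks. Some real L cells express vimentin too.

For each mouse and region, count red GLP-1 cells. Divide by all GLP-1 cells for coverage, and by all red cells, stroma included, for specificity. Show the fraction of villi with red cores as well.

If cores are red, test receptor expression and allele recombination in separated epithelium and stroma. Should both express the receptor, confirm your phenotype with an epithelium-restricted driver before crediting L cells.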